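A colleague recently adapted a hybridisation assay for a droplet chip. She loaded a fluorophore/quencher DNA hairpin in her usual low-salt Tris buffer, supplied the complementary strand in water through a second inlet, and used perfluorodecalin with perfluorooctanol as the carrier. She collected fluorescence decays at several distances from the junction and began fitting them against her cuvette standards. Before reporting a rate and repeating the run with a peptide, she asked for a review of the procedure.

The run should be repeated at higher salt. In droplets of this kind, a low-salt buffer can distort the hairpin's decay even if salt has no effect in a cuvette, and her water inlet lowers the salt further. The fit may then assign the distortion to product. One might expect added salt to worsen matters by screening repulsion from the interface, but the trend goes the other way. The mechanism is unknown, and she would have to measure the size and direction of her own error.

She should put 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2 in all aqueous lines, starting with 1 µM hairpin and no aqueous detergent. This recipe has a narrow evidence base, so it needs checking with her probe.

That means recording hairpin and duplex in droplets and in a cuvette, both alone and with peptide. Diluting peptide and DNA beforehand avoids aggregation. Reasonable agreement is about 0.03 for amplitude fractions, 10–20% for hairpin lifetimes and 3% for the duplex lifetime, with reduced chi-squared under 1.1 in a joint fit.

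Larger differences call for more salt in both formats until they close. If they persist, or low salt is essential, she should try a more effective passivating surfactant and repeat the comparison. The peptide must still bind at whichever concentration she chooses. Equilibrated samples must also give the same decay at several channel positions, or drift could masquerade as kinetics.

She can then calculate reaction time as distance over measured droplet speed and fit the product fraction α using F = (1−α)F_start + αF_product, convolved with the instrument response. Both validated standards stay fixed, each with amplitudes totalling one. The model requires starting conformers that exchange much faster than they react.

A temporary pattern in the residuals warrants adding an intermediate fraction β, giving F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with τ common to every curve. Resolution near 10 ps can expose a 50 ps component that intensity misses. Finally, longer stopped-flow traces will help distinguish a bright intermediate from true product.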